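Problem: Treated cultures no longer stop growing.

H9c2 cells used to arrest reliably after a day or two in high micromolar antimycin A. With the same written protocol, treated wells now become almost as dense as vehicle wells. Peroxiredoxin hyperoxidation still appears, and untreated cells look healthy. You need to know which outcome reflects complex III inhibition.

Likely cause: Check whether the antimycin lot changed. This reagent is a fermented mixture, and arrest can be peculiar to one lot even when the oxidative marker responds to all. The earlier result may be the exception, however often it was repeated. Raising the dose to recover it risks adding unrelated effects.

Action: Save any old material. Compare about three lots, spanning at least two suppliers, on the same plates with vehicle and a dose series. Keep serum constant, because its batch can also affect density, and seed sparsely enough for unrestricted growth. Confirm that oxygen consumption remains inhibited until harvest. Measure EdU uptake and log2(final nuclei/initial nuclei), keeping each lot's results separate.

Interpretation: If cells divide under any lot that continuously blocks respiration, complex III inhibition is not enough to arrest them in that medium. If all lots arrest them at blocking doses, confirm with myxothiazol and different serum. Report discordant lots by number. The chemical basis of such differences is unresolved, so do not label either lot contaminated without analysis.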